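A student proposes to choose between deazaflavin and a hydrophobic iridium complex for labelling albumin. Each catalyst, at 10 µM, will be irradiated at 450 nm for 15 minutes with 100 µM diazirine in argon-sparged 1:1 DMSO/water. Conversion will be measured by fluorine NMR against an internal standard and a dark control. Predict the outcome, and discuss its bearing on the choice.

A good answer sets aside variation in NMR signal between tubes, because the internal standard corrects for it. It then observes that unrelated substances are being ranked at just one operating point. Since each has its own optimum, the one nearest that point gains an advantage. Thus an antibody pre-incubated on ice can appear specific for human BAK protein, although it also blocks mouse BAK if allowed to bind in the warm.

Here the operating point is the solvent. Iridium performs well in it and should reach full conversion, while deazaflavin should leave some diazirine behind. The student might mistake this for inherently poor activation.

The shortfall arises because photoexcited deazaflavin converts DMSO to dimethyl sulfone, shortening its own life. It should be tested in phosphate-buffered saline at pH 7.4, with only 2% DMSO from the stocks, where complete conversion is expected within about five minutes. The student should keep the concentrations and sparging, add readings at 1, 2 and 5 minutes, and confirm the choice by labelling albumin in aerated buffer.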